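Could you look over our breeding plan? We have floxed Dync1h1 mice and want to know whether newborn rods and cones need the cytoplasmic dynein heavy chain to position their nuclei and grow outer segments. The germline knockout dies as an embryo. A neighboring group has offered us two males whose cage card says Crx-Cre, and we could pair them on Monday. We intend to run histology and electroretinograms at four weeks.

Identify the construct in those males first, and use them only if it is the 219-kb BAC-Crx-Cre. The 12-kb promoter line shares the name but also deletes in retinal pigment epithelium (RPE) and brain, which need dynein too. With essential genes, it can give whorled retinas and sickly pups where the BAC line blocks outer segments yet spares layering and growth. You could mistake those whorls for your nuclear positioning defect, and electroretinograms would not warn you.

This advice rests on one gene pair, and the RPE's role is unproven, so check your stock with a tdTomato cross. Photoreceptors should glow and RPE should stay dark. Look at bipolar cells too.

Then breed Cre-positive flox/+ animals to flox/flox partners, expecting one knockout in four if the loci are unlinked. Verify dynein loss on sections, since the inner retina can mask it on blots.

Finally, move your measurements earlier, because few photoreceptors may survive to four weeks. Schedule histology and electron microscopy on postnatal day 9, electroretinograms around day 15, and further histology around day 17.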